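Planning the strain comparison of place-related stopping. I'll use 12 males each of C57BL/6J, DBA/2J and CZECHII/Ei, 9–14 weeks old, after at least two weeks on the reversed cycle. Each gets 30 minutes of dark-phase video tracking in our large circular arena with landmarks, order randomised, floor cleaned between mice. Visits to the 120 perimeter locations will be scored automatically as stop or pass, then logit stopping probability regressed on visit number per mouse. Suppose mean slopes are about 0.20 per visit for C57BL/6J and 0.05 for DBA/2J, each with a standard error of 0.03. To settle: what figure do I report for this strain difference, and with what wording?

Let's put the arithmetic up first. The difference is 0.20 − 0.05 = 0.15 log-odds per visit. The groups are independent, so its standard error is √(0.03² + 0.03²), about 0.042. With one slope per mouse we have about 22 degrees of freedom, giving a 95% interval of 0.06 to 0.24.

Now we ask what else visit number carries. Later visits happen later in the session, so a mouse that simply slows down everywhere gets a positive slope. Also, only frequently visited locations supply the highest visit numbers, so a fixed favourite spot can tilt a pooled regression. How much would these need to do? Over ten visits, the strain gap amounts to 1.5 log-odds, or about a 4.5-fold difference in how the odds of stopping change. Slowing or fixed preferences would have to differ substantially between strains to supply all of that, though they could supply part. Either would still be a real behavioural difference, so they limit our explanation without invalidating the measured slope. To claim that a location's own visit history drives stopping, we would refit the same tracks with elapsed time and location effects.

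We might also wonder whether DBA/2J mice see the landmarks poorly. Their glaucoma develops months later than 9–14 weeks, so it is an unlikely explanation here.

So we report 0.15 log-odds per visit, worded like this: "The probability of stopping at a perimeter location rose more steeply with visit number in male C57BL/6J than in DBA/2J mice (mean logit slopes ± SE, 0.20 ± 0.03 and 0.05 ± 0.03; difference 0.15, 95% CI 0.06 to 0.24; unadjusted p ≈ 0.002; 12 mice per strain)." Equivalently, the odds of stopping rose about 22% per visit versus 5%. The result survives correction for all three strain comparisons. We shouldn't call it a fourfold effect, because the DBA/2J slope is not clearly above zero, or describe it as better spatial memory.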